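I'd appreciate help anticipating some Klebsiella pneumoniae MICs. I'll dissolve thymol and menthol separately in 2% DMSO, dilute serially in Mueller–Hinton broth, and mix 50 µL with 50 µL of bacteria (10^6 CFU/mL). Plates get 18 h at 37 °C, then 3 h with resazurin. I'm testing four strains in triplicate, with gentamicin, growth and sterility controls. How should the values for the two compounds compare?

Thymol and menthol share a carbon skeleton and have similar hydrophobicity, and both act mainly by entering and disturbing bacterial membranes. Thymol, however, is a phenol. Its aromatic ring and more acidic hydroxyl make it considerably better at increasing membrane permeability and dissipating ion gradients. Menthol is a saturated alcohol and is usually much weaker, particularly against Gram-negative organisms such as Klebsiella, with their outer membrane and efflux pumps.

Could the solvent distort the comparison? Mixing with the inoculum leaves at most 1% DMSO, which Klebsiella tolerates well, and both compounds receive the same amount. Both are also somewhat volatile, so sealing the plates is sensible, but evaporation would have to remove far more thymol than menthol to reverse a severalfold difference in potency. Menthol's limited water solubility may prevent you from reaching its endpoint, which would leave the ranking intact. Your final inoculum of 5 × 10^5 CFU/mL is standard, and resazurin will help distinguish growth from any cloudiness due to undissolved compound.

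Expect thymol to have the lower MIC in all four strains, probably by about fourfold or more. As rough estimates, thymol should fall around 125–500 µg/mL, with menthol around 1,000 µg/mL or higher, possibly reportable only as greater than your highest concentration. Replicates should generally agree within one twofold dilution.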